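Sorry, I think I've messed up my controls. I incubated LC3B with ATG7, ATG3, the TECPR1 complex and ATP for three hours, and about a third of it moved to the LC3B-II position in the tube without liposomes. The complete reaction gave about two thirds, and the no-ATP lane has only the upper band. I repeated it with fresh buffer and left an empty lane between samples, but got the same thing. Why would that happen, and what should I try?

Your controls look fine, and the repeat makes spillover or contaminated buffer unlikely. That band is most likely AMPylated LC3B. ATG7 uses ATP to attach AMP to LC3B's C-terminus, and this soluble intermediate can run at the LC3B-II position. It needs no liposomes, but disappears without ATP, just as you saw.

To check, run liposome-free reactions with ATP and LC3B plus ATG7 alone, then with ATG3 added, then with everything. A band with ATG7 alone points to AMPylation. Intact mass spectrometry can confirm it, as AMP adds 329 Da and PE adds roughly 700 Da. ATG4B cleavage is less informative because it can remove other C-terminal adducts too.

Your two thirds may also include the intermediate, but don't subtract the control, since a productive reaction may consume it. Instead, spin at about 180,000 × g for 30 minutes before adding sample buffer, and check that the liposomes pelleted. Run equal proportions of pellet and supernatant, then divide the fast pellet band by total LC3B in both. No-liposome and no-ATG3 pellets give your background. Less ATG7 and sampling at 5, 15, 30 and 60 minutes may also give a cleaner result.

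If the band instead needs ATG3 and the TECPR1 complex, a protein may have brought PE with it. Repurify that protein with a 0.5% CHAPS wash on the affinity column, followed by thorough washing and detergent-free gel filtration. If the mass suggests a Tris or glycerol adduct, use HEPES buffer without glycerol.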